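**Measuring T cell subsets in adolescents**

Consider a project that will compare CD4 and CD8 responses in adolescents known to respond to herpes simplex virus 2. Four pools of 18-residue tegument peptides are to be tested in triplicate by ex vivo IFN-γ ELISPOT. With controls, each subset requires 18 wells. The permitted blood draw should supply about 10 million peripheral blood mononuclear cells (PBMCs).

At 500,000 starting PBMCs per well, separate CD4 and CD8 depletions would consume 18 million cells. A single anti-CD8 separation needs 9 million, because CD8 cells attached to their beads produce roughly as many spots as CD4-depleted PBMCs. The reverse arrangement fails, as bead-selected CD4 cells lose considerable signal.

Mix the PBMCs with about five washed M-450 anti-CD8 Dynabeads per expected CD8 cell for 20 minutes at 4°C, then apply a magnet. The unbound fraction serves the CD4 assay. The bound fraction, washed twice, serves the CD8 assay. Resuspend each in 1 ml per 5 million starting PBMCs, dispense 100 µl per well, and incubate with peptides for 24 hours.

CD8 wells require 3.3 µg/ml per peptide, since responses weaken or vanish at a tenth of that. CD4 wells receive 0.33 µg/ml, since the higher concentration depresses their counts.

Other antigens, beads or cytokines would call for a preliminary comparison with CD4-depleted PBMCs. This project lies within the established conditions and should use the single separation.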